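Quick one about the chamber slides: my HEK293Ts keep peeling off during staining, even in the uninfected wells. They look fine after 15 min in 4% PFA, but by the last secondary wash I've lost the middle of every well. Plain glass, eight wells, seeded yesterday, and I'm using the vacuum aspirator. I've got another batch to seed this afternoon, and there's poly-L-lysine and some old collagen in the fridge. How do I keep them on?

Coat this afternoon's slides with the poly-L-lysine and stop using the vacuum. HEK293Ts barely grip plain glass, even after fixation, and losing the middle of each well fits with suction or a stream of buffer lifting the sheet.

Cover each well with about 150 to 200 µL of sterile 0.01% poly-L-lysine, diluting tenfold in sterile water if yours is the 0.1% stock. Leave it for 30 minutes at room temperature, rinse three times with sterile water because free polymer is toxic, and let it dry in the hood. Collagen I at about 50 µg/mL for an hour also works, but I'd keep an old bottle as the fallback.

Seed roughly 30,000 to 40,000 cells per well in 300 µL, aiming for 60 to 70% confluence at fixation, since confluent 293Ts peel as a sheet. If you can wait 48 hours, seed half as many and they'll be better attached.

For the staining, I'd change these things:

- Remove liquid slowly with a P200 from the same corner each time, and add it down the wall.
- Leave about 50 µL behind during washes and handle one or two wells at a time, so the centres never dry. Allow for that volume when diluting antibodies.
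- Skip the rinse before fixing if your assay allows, and add an equal volume of warm 8% PFA to the medium. If you need to wash off bacteria, use warm PBS with calcium and magnesium.
- Permeabilize with 0.1% Triton for five minutes, leave Tween out of the washes, and use three five-minute soaks without rocking.

On this run, look at one well after each step. Loss straight after a liquid change points to pipetting, while gaps before fixation point to overgrowth or poor coating. If you have spare wells, try collagen in two for comparison. Should both coatings fail, switch to poly-D-lysine or fibronectin on coverslips, which you can stain on drops with very little shear.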